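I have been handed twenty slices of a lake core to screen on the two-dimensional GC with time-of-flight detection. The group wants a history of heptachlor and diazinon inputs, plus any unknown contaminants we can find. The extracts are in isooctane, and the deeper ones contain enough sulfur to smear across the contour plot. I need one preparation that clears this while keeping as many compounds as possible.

My instinct is tetrabutylammonium sulfite, given the EPA caution about copper and these pesticides. But that caution concerns fine powder. With coarse granules I can expect around 85–90% back from solvent, whichever instrument follows. Sulfite is no gentler overall and can halve its worst-recovered compounds, which I would never notice among unknowns.

I will therefore use high-purity 10–40 mesh copper, activated in concentrated HCl and washed three times each with ultrapure water, methanol and dichloromethane, in that order. Half-teaspoon portions go in until the newest stays bright. The vials then spend the night in the fridge and get more if darkening continues. Low surface area probably explains the mildness, but rinsing and cold may contribute, so I will keep both.

The evidence is limited to clean solvent in one laboratory, so I will first spike core extract in triplicate. Recovery is 100 × treated response / untreated response, with native signal subtracted and both normalized to an internal standard added afterward. I also need a treated blank for plasticizers and confirmation that sulfur at m/z 64 and 256 is gone.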